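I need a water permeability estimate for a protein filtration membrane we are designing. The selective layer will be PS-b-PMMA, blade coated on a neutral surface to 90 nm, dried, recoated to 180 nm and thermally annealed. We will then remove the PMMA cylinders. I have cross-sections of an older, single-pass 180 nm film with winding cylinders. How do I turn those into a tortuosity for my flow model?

Those images may describe the wrong pore network. Successive coats apparently order individually before their boundary disappears, and that orientation can persist through annealing. Your membrane could have much straighter channels.

First anneal a 90 nm coat. If its cylinders are vertical, provisionally assume that both layers align and connect, giving a tortuosity near one. Because joining is not assured, infiltrate a real two-coat sample with metal oxide, remove the polymer and section it. Calculate tortuosity as path length divided by film thickness, counting only channels that span the film.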